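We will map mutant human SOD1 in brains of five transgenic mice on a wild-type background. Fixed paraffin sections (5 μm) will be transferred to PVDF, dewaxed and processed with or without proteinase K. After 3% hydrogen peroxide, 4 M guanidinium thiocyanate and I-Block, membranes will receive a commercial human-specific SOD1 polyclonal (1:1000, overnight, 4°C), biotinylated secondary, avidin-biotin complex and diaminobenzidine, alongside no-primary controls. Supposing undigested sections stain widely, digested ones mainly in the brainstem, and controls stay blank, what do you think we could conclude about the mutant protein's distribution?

Let's follow the protein from the brain to the brown deposit. We begin with human mutant SOD1 alongside the mouse's own SOD1. Fixation holds both in place, and the section carries them onto the membrane. Without protease, we see accessible protein in many states. With protease, susceptible protein is cut up and washed away, and guanidinium then exposes epitopes in what remains. A pale region after digestion therefore has little resistant protein, even if it started with plenty of SOD1.

Could the remainder simply reflect incomplete digestion? The brainstem would need to start with much more SOD1 or digest much less efficiently than its neighbours. With thin sections, a shared bath and widespread initial staining, that is less likely than local accumulation of a resistant form, particularly in a region vulnerable in these models.

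Next we add the antibody. Could it be binding mouse SOD1 or something else? Our no-primary controls exclude endogenous biotin, peroxidase and secondary binding, but they cannot test the primary. Still, the antibody is specified as human-specific, and such transgenes usually produce SOD1 well above the endogenous level. To overturn the broad pattern, cross-reactivity would have to rival binding to that abundant intended target. To explain the digested pattern, the other target would also have to survive protease selectively in the brainstem. Weak background is possible, but neither of those is likely. A non-transgenic section would be a cheap confirmation.

We could reasonably conclude that mutant human SOD1 is widely distributed in the brain, while its protease-resistant fraction, most likely aggregated protein, is concentrated in the brainstem. We should keep that conclusion regional and qualitative, because amplified diaminobenzidine staining does not measure the fraction aggregated, and these blots do not reliably identify which cells contain it.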